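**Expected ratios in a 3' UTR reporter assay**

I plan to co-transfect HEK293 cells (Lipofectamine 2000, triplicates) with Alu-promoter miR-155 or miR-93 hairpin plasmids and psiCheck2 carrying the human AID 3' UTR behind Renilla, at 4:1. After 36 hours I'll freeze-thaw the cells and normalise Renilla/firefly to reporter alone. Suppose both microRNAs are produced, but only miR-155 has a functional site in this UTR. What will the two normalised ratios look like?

In psiCheck2, Renilla carries the test UTR, while firefly comes from a separate transcript on the same plasmid. A microRNA that binds the UTR therefore lowers Renilla selectively. Could a fourfold excess of hairpin plasmid depress Renilla by itself? Competition for uptake or expression machinery should lower both luciferases together and largely cancel in the ratio, and any small remainder would also appear with miR-93.

With reporter alone set to 1, expect **miR-93 to stay near 1 and miR-155 to fall clearly below it**. As a rough estimate, a single functional site gives 0.5 to 0.7, depending on site strength and how much miR-155 is made.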